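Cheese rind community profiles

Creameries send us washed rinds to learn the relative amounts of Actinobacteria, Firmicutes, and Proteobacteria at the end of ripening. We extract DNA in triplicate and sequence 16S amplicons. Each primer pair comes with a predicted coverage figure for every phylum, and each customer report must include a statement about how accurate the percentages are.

The usual practice is to label poorly covered phyla as underestimated, but any group that amplifies above the community average is overestimated, whatever its coverage.

1. Compare weighted scores with straight mismatch counts, since counts may predict reads better, though this remains uncertain.
2. Measure each phylum and total bacteria by qPCR on the sequenced extracts to obtain independent shares.
3. Divide read shares by qPCR shares. Flag departures from 1 beyond replicate variation, because either direction is possible.
4. Verify major discrepancies with a mock community, because qPCR primers also have biases.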